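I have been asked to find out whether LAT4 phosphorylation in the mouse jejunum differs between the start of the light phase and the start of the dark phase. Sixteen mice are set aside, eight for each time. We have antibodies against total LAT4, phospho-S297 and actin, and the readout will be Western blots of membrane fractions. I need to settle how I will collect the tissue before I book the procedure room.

I should wash each jejunum thoroughly and release intact villi with cold EDTA before lysing anything. Scraping and freezing the mucosa would be quicker, but it can leave LAT4 too degraded to blot, probably because it breaks cells open among mucus and digestive proteases. Daily phosphorylation changes remain detectable after the slower isolation.

I will work at 0–4°C in calcium- and magnesium-free PBS, with protease and phosphatase inhibitors at collection, in the EDTA and at lysis.

1. I open the segment lengthwise and wipe off contents and mucus with a coverslip at 45°, leaving the mucosa attached.
2. I cut 1–2 cm pieces into 20 mL PBS, then wash three times in 20 mL, shaking hard for 10 seconds each time.
3. I rotate them slowly for 30 minutes in PBS with 2 mM EDTA and discard the liquid.
4. I add 20 mL PBS, invert gently five times and collect the supernatant, then repeat with fresh PBS and 15 vigorous inversions. I check both fractions for villi and adjust the agitation if needed.
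5. I pellet the villi for five minutes at 1,500 rpm (about 400 × g), resuspend in PBS, spin for three minutes at 1,000 rpm and keep the pellet.
6. I sonicate twice for five seconds in 200 µL of 200 mM mannitol, 80 mM HEPES and 41 mM KOH, pH 7.5.
7. I clear at 2,000 × g for 15 minutes and spin the supernatant at about 100,000 × g for an hour. The membranes go into 30 µL of that buffer for snap-freezing and storage at −80°C.
8. I incubate 15 µg in reducing Laemmli buffer for 20 minutes at room temperature, blot, and calculate (phospho-LAT4/actin)/(total LAT4/actin).

Any phosphorylation drift during isolation is unmeasured, so both groups get identical timing. First I will try spare mice, checking for weak full-length LAT4 and smaller fragments, ideally beside knockout tissue.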